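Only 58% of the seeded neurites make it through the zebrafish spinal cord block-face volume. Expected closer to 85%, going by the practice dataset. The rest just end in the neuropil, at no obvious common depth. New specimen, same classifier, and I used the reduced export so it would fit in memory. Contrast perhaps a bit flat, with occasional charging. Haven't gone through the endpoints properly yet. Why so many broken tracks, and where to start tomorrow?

My best bet is the reduced export. Downsampling erases thin neurites and changes the scale your classifier learned, which would produce breaks at scattered depths. Flat contrast is the next suspect, followed by charging.

1. Compare the export's voxel size, bit depth and compression with the practice data, including whether slices were skipped.

2. Inspect 20 to 30 endpoints in the original data, alongside the export and probability map. A neurite that is clear only in the original implicates the export. One that is clear in both but poorly predicted points to the classifier. Streaks or local distortion suggest charging.

3. Rerun a small crop containing several breaks at the practice resolution. If they mend, process the whole volume that way in overlapping blocks to fit in memory.

4. If they persist, match the intensities to the practice data, then retrain with some labels from this specimen, including charged areas. If predictions look good but tracks still stop, check slice alignment and allow linking across one or two slices.

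Join the remaining breaks by hand, flagging ambiguous ones. Some may be real terminals, especially if they end in vesicle-filled boutons, so this specimen may not reach 85%.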